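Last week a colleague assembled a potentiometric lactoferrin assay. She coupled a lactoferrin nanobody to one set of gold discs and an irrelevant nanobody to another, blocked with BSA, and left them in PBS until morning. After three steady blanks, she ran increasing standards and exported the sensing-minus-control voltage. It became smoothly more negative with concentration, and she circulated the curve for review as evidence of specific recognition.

The curve cannot yet support that conclusion, because a falling sensor and a climbing control produce the same difference. Nanobody controls can climb after exposure to nontarget protein, even with BSA present and even when washing removes the protein. Her blanks contained nothing that would provoke this. Since genuine binding may amount to roughly ten millivolts, a modest climb could substantially inflate her result.

She should first replot each disc against its own baseline. If the controls remain within blank noise across all standards, and also in lactoferrin-free matrix, her preparation can stand.

If they move, the main correction is to the overnight step. Sensing and control discs alike should sit in **10 nM lysozyme in 1× PBS at 4 °C**, which can suppress the contact response while leaving recognition intact.

For the repeat, she should couple in buffer containing 0.1% BSA, rinse with that buffer and then 1× PBS, and begin the overnight soak. The following day, she should rinse with 1× PBS, incubate for 15 minutes in blank sample buffer at room temperature, rinse with 0.001× PBS, and measure the starting potential in that dilute solution. Every standard then needs 15 minutes at physiological ionic strength before the same rinse and measurement.

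I would want the revised report to show soaked and unsoaked spare controls across the entire range and in analyte-free matrix. The soaked controls should be flat, with the concentration trend still visible on the sensing discs. Those discs also need an unrelated-protein challenge, as their nonspecific response need not share the control's sign. If binding is confirmed to be negative, her cutoff is the protein-exposed control mean minus three standard deviations.

These checks matter because the treatment has been tried on very few surfaces and proteins, and its mechanism is unknown. Should lysozyme disturb lactoferrin recognition, she should compare other dilute protein blockers by the same criteria.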